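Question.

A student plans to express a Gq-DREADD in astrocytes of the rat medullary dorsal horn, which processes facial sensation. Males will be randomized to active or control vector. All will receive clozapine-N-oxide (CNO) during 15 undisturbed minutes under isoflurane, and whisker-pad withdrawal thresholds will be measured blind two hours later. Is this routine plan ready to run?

Model answer. The plan seeks a general verdict from a manipulation made in one inactive state. Effects that require concurrent stimulation are missed that way. A peptide that loosens a sodium channel from its anchor, for example, seems ineffective in resting neurons but reduces conductance in sensitized ones.

Here anesthesia stops whisking and grooming just as the astrocytes respond. Hypersensitivity could be missed, and treating controls identically would not restore it.

The plan therefore needs revising. In the spinal cord, tactile and movement signals during the initial minutes of activation apparently determine the sign of plasticity: nociceptive synapses gain strength with them and lose it without them. Waking before the test does not recover the lost hypersensitivity. The facial pathway may differ, so add habituated rats of both vectors, given CNO intraperitoneally while awake and released immediately. Record activity for at least 15 minutes. Compare control-corrected threshold changes between dosing conditions before trusting any negative result.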